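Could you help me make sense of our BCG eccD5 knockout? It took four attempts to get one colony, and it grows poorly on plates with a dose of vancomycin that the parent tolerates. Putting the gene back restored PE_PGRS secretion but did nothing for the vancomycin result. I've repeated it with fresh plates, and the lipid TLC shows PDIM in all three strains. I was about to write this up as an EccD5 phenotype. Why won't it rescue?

I suspect a second mutation, so hold off attributing this to EccD5. One colony in four attempts suggests you selected a suppressor that makes ESX-5 loss tolerable by loosening the outer membrane. Restoring eccD5 wouldn't repair that, and PDIM on TLC excludes only one cause of leakiness.

1. Test the barrier in parent, knockout and complement, in triplicate, using discs of 200 µg ampicillin plus 25 µg clavulanic acid. This is an M. marinum dose, so check that it distinguishes your parent from a PDIM-deficient or MspA-expressing control. Larger zones in both knockout and complement point to a background defect. Slow growth or altered peptidoglycan can also enlarge zones, so confirm borderline results by ethidium bromide uptake.
2. Sequence all three, looking at envelope genes and larger rearrangements, as there is no established culprit when PDIM is intact. Quantify PDIM and check PGL too, since a TLC spot doesn't exclude partial loss.
3. Incomplete complementation and polarity are less likely given restored secretion. To check, compare eccD5 expression and vancomycin MICs, try native-level expression, and run RT-qPCR of mycP5 and eccE5.

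If sequencing finds a candidate, repair it in the complement, since the knockout may need it to survive, and retest. The best independent check is inducible CRISPRi in the parent, allowing for downstream knockdown. For now, you can claim only the secretion phenotype, in this background.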